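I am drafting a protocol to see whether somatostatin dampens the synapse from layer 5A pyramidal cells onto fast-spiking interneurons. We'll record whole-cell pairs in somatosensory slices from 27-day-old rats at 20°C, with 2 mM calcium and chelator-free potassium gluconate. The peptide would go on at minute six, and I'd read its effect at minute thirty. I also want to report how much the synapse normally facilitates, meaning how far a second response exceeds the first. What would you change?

Your schedule could make an inhibitory peptide look useless or even excitatory. In exactly this preparation, the patched pyramidal cell increases its release, nearly doubling the response within 20–30 minutes without any peptide. Most of the facilitation seen at four weeks disappears along the way.

Start promptly at pyramidal break-in, delivering two spikes 100 ms apart every eight seconds. Take facilitation from the first ten minutes, as the mean second response divided by the mean first. Keep stimulating until minute 30, gather 75 baseline sweeps, and add somatostatin at minute 40 if they are flat. Interleave vehicle pairs with identical timing and stimulation, and reject access resistance changes exceeding 15%.

You might ask, "Can I count on the wait fixing it on my rig?" It is a workable way to get a stable baseline at this connection, though it cannot guarantee that every pair has settled, and you will be testing an altered synapse. Confirm the timing in about five untreated 50-minute recordings, and give the peptide only to pairs with level baselines.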